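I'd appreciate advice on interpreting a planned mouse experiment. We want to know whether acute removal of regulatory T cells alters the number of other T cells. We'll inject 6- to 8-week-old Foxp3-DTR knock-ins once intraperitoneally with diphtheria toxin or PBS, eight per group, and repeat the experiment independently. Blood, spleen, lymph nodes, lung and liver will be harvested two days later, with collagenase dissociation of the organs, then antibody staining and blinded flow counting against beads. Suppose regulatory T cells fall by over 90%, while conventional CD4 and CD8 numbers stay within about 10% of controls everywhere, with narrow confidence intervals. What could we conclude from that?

A fall of over 90% shows that the toxin worked, and bead-based counts measure the other populations directly, without the shift in percentages that removing one subset causes. Narrow confidence intervals make the lack of change informative, because they exclude large effects.

One might ask whether conventional T cells express enough of the receptor, leakily or transiently, to be killed directly. That would lower their numbers, so it would deserve attention if you had seen a fall. To explain stable counts, killing would have to cancel an expansion almost exactly, in both CD4 and CD8 cells and at all five sites. That is implausible, especially as conventional mouse T cells express little or no Foxp3, whose locus drives the receptor.

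The result also fits the timescale. T cells released from suppression need time to become activated and divide, so stable numbers at two days are compatible with early activation and with marked expansion several days later.

You could conclude that **acute removal of over 90% of regulatory T cells does not appreciably change conventional CD4 or CD8 numbers in blood, spleen, lymph nodes, lung or liver at two days**, with any effect limited to the small range your confidence intervals allow.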